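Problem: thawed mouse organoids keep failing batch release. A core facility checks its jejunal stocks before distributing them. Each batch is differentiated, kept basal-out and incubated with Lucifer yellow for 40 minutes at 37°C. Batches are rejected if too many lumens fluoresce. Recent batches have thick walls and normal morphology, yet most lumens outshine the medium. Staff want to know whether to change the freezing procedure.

The acceptance rule may be rejecting healthy batches. Diffusion alone cannot concentrate dye above bath level. Apical transporters, probably BCRP, can do so when tight junctions prevent its escape. This explanation rests on limited human data, with conflicting reports elsewhere, so test it in your mouse cultures before changing how you freeze them.

1. Load a thawed batch and a trusted culture with 100 µM dye at 37°C until the signal stops rising.
2. Image about 40 organoids from each across 90 minutes in calcium-containing medium. Divide each lumen-to-bath ratio by its value at the end of loading. Values staying near one indicate retention.
3. Chelate the divalent cations with excess EDTA and look again after 30 minutes. A collapse toward bath brightness shows that junctions had confined the dye.
4. If confirmed, base acceptance on loading, retention and release, using untreated and chelated samples to set the limit.

For borderline batches, monitor background-subtracted signal after washing away external dye, because continued uptake can disguise leakage. Do not automatically pass dark organoids, which may be leaky or transporting poorly.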